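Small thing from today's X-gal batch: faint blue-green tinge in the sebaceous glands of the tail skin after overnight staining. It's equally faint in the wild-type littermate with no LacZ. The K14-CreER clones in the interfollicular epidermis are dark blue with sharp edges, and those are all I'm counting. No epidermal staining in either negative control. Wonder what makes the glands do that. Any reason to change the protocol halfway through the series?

No, keep the protocol as it is. Sebaceous glands have endogenous lysosomal beta-galactosidase, which cleaves a little X-gal during an overnight incubation. The matching tinge in your wild-type littermate shows that it's unrelated to LacZ, and with clean epidermis in both controls, your clone counts are unaffected.

Keep the fixation, staining time and buffer pH consistent, and include a negative control in each batch. It's worth photographing today's wild type as a background reference.

If you want to score the glands in a later series, staining at about pH 8 with a shorter incubation should reduce the tinge, since the endogenous enzyme prefers acidic conditions.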